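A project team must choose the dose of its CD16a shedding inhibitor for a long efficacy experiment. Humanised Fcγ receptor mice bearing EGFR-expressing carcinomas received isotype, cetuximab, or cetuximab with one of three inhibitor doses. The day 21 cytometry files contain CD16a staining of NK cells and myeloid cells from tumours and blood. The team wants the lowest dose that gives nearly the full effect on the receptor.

The dose should come from the blood NK cell data, as a simple balance shows.

Let a cell deliver CD16a to its surface at rate p, internalise it with rate constant i, and shed it with rate constant s. If the inhibitor blocks a fraction b of shedding, the steady surface level is

S = p / [i + s(1 − b)].

S reports b only if shedding is substantial and p and i stay similar between groups. Blood NK cells behave as this requires: cetuximab lowers their CD16a, and blockade prevents the loss. Blood monocytes may have no loss to reverse.

Within tumours, receptor engagement and cytokines such as TGF-β may lower p or raise i. Even at b = 1, S equals p/i, which can lie below the level with cetuximab alone. This mechanism is unproven, but tumour NK cells and macrophages can indeed stain less under effective treatment. Ranking doses on them could favour one that does too little.

The calculation therefore runs as follows.

1. Verify that the detection clone does not compete with the inhibitor, since competition would grow with dose.
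2. In the blood files, gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells and leaving CD16 out of the definition.
3. Using a fluorescence-minus-one threshold, calculate 100 × CD16a⁺ NK cells / all NK cells per mouse.
4. Call the isotype mean A and the cetuximab mean C. Proceed only if C is clearly below A.
5. For each dose with mean D, calculate the fraction of loss prevented, R = (D − C)/(A − C), with a confidence interval. R is a practical index and does not equal b.
6. Take forward the lowest dose at which R levels off near 1.

Evidence for this readout covers little beyond one model and time point, so confirm the chosen dose in a pilot, including its effect on tumour growth.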